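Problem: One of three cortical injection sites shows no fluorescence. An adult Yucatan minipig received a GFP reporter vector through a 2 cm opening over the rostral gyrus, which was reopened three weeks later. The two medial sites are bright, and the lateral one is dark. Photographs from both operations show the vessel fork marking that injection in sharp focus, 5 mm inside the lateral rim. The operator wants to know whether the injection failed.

Check delivery at the dark site first. Read the injection record for reflux, a blocked needle, air in the line or an incorrect depth. Then scan around the vessel fork at several depths, using settings that show the other two sites well. Their brightness makes a bad vector batch or a microscope fault unlikely.

A missing lateral site calls for a different response in a growing pig reopened after a month or more. There, skull remodeling can leave successfully labeled cortex beneath the lateral rim, and the surgeon must follow the vessels and remove bone before judging expression. In this animal, the injection landmark remains 5 mm inside the opening, exactly where it began. The injected cortex is in view, and the sharp vessels also argue against an opaque membrane. Widening the hole would add surgical risk without uncovering the site.

If the depth scan shows nothing, record a probable delivery or expression failure. Image the two good sites, and test needle flow before each injection in the next animal.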